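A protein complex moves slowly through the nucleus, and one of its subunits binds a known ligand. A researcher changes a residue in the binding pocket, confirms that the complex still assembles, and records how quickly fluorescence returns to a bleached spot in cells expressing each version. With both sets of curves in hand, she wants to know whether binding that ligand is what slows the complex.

Suppose molecules exchange rapidly between diffusion and immobile partners, spending a fraction f of their time free. Then D ≈ f × D_free. A uniform circular spot of radius w gives D ≈ 0.22w²/t½, where t½ is the half-recovery time.

D_free varies inversely with the cube root of mass, so tripling mass slows diffusion only about 1.4-fold. Large changes therefore mostly reflect f. With two alternative bound states, f = 1/(1 + L + P), where L and P are the bound-to-free ratios for the ligand and another partner.

Lowering either term speeds recovery, and an assembly test measures neither. You must show that ligand binding is gone and partner binding remains.

Influenza polymerase illustrates both requirements. Its PB2 cap-pocket mutant F363A forms trimers but loses most RNA polymerase II (Pol II) association and moves about fourfold faster. F404A keeps that association and normal mobility, but labs disagree about whether its cap-dependent activity is impaired.

Therefore, purify mutant and wild-type complexes, compare endogenous Pol II per complex, and measure cap binding and cap-dependent transcription. Only then does D test the role of L.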